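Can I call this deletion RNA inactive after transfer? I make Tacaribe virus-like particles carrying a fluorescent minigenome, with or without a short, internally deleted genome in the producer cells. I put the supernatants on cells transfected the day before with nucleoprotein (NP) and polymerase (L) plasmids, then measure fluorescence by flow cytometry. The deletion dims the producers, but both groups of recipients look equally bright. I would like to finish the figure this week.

Calling it inactive could discard real interference. Extra NP and L can hide inhibition even when less minigenome was packaged, probably by relieving competition for those proteins. The evidence is limited, so check directly.

Split each supernatant between untransfected and helper-transfected cells. Within each set, divide mean fluorescence across all live cells with the deletion by that without it. Make untransfected cells your primary readout, provided their control clearly exceeds background from producers lacking L and falls with supernatant dilution. A ratio below one there, but near one with helpers, indicates masking.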